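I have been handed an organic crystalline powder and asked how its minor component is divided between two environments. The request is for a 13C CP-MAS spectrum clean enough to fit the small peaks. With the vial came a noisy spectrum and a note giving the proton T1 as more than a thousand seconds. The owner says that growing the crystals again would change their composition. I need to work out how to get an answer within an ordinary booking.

Ordinarily I would pack the powder untouched and keep averaging, but at fewer than three scans an hour, tens of thousands would take over a year. The relaxation time is what I have to change.

A paramagnetic additive would help, and I don't have to dissolve anything to use one. Energetic dry milling with CuCl2 can pull T1 down to the order of one second while retaining the crystal form. That is worth about thirty times the signal-to-noise in the same booking. Spin diffusion is the likely link to the interior protons. I won't let T1 ≈ R²/(π²D) put me off, since even with a good diffusion coefficient D, guessing the radius R five times too large inflates the answer twenty-fivefold.

My order of work will be as follows.

1. I'll save an untreated portion and record its powder pattern.
2. I'll add anhydrous CuCl2 at x = 0.016, calculating its mass as sample mass × (134.45/M) × x/(1 − x), with M the mean molar mass.
3. I'll ball-mill the dry mixture at 30 Hz for 30 minutes.
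4. I'll look for extra reflections, a diffuse halo or displaced peaks, the last suggesting altered guest content. Any of these means trying again more gently on new material.
5. I'll measure saturation recovery on a logarithmic grid around 1 s, covering 0.01–30 s, with some much later points for poorly doped grains. Slow recovery means more milling or copper, followed by another look at structure and linewidths.
6. I'll recycle at 1.3 × T1. If T1 is 1 s, I can collect 36,000 scans in 13 hours.
7. I'll compare the fitted populations with an independent measurement, since diffraction could miss a redistribution.

Support for these settings is limited to one stable solid. I should first ask whether this one is metastable, solvated, easily amorphized or reactive toward copper.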